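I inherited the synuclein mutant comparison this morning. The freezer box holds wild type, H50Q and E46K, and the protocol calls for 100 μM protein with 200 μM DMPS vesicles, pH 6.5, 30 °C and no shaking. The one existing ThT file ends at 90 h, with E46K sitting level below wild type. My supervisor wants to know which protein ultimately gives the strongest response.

I can't treat that E46K shelf as its endpoint. It can climb twice more, the last time around 330 h, and finish some 50 times above wild type. I'll reserve 600 h and record at least 400 h for everything, however settled it looks. Wild type must plateau below 1% of the detector range, or I risk clipping those climbs. Structure can shift under flat ThT, so I need a starting circular dichroism spectrum, then spectra and electron microscopy every 200 h. Even 600 h won't prove completion, so I'll date each ranking.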